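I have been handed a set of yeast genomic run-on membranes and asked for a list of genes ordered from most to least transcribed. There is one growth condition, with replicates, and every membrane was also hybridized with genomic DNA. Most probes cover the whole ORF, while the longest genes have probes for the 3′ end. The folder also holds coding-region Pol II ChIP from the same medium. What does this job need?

My first instinct is to divide by genomic DNA, level the step between probe types, and sort. But that would still favor short genes. Within each probe type, run-on signal declines with ORF length faster than ChIP does. ChIP has no run-on labeling step, so I should treat the extra decline as an artifact.

After genomic DNA division, I'll normalize and average replicates, without dividing by length. I'll turn both assays' log2 values into z-scores over shared genes, saving the run-on log2 mean and SD. Separately for each probe type, I'll fit each assay against length by lowess, starting at a 20% span. Run-on curve minus ChIP curve gives the bias, and I'll rank on (run-on z − bias) × SD + mean.

I must subtract curves, since individual ChIP values also count inactive polymerases. Afterward, the length trend should follow ChIP with no extra step.

This assumes ChIP's trend is real, and its support comes from one platform. I'll inspect my curves first and leave the data alone if they agree.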